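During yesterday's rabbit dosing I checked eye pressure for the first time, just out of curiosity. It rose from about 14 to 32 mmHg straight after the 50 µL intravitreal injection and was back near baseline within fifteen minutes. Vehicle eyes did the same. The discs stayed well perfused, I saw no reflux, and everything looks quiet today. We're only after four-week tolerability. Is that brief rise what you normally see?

Yes, that's the normal response to a 50 µL injection in a rabbit. You're adding fluid to a closed globe with only about 1.5 mL of vitreous, so pressure jumps and then settles as aqueous drains. Immediate readings in the 30s or higher are common, and recovery within fifteen minutes is typical.

The matching rise in vehicle eyes points to injection volume as the cause. With well perfused discs, no reflux and quiet eyes today, there's no reason to reduce the volume, tap the anterior chamber or give pressure-lowering drops.

For four-week tolerability, I'd carry on as planned:

1. Record yesterday's readings as an unscheduled observation, describing a transient, procedure-related rise in both groups.
2. Keep your usual slit lamp and fundus examinations, typically around days 2 or 3 and 7, then weekly. You don't need a pressure recovery curve after every injection.
3. If you want pressure in the report, take a quick reading at those visits before dilating. Use the same tonometer, gentle restraint and time of day, since handling and daily rhythm can each shift it by several mmHg.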